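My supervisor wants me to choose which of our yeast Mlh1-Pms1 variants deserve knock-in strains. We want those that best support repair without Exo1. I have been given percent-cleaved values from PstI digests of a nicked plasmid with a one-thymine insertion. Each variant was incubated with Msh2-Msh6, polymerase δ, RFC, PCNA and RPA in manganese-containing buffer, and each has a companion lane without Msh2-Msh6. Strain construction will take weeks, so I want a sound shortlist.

Before I rank anything, I need to know how much of each value required synthesis. PstI nicks an unrepaired site on the strand without the thymine. A variant that often incises the other strand close by will therefore generate fragments even if little gets repaired. I could spend weeks building strains on the strength of nicking alone.

The companion lanes can't resolve this. They lack the protein that recruits the endonuclease, and its absence can raise polymerase δ strand displacement, making background look too high. I won't subtract them.

I'll repeat the assays in pairs, one complete and one missing only polymerase, with Msh2-Msh6 in both. Every variant needs its own pair, since each may nick differently. For each tube I'll divide fragment intensity by fragment plus full-length intensity and multiply by 100. The difference within a pair becomes my ranking score, with the raw values alongside. Since the subtraction is approximate, close scores count as ties.

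Then I'll retest the leaders with mispair-binding-defective Msh2-Msh6(F337A), which still curbs displacement. Those whose repair depends on mispair binding go forward to strain construction.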